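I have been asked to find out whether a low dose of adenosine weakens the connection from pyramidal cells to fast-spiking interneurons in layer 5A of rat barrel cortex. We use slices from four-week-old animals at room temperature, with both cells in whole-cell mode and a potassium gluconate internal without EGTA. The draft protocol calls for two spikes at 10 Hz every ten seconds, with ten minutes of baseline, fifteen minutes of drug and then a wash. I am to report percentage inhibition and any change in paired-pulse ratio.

My first question is what the EPSP would do without adenosine. At this connection, dialysing the pyramidal cell appears to raise release probability even without a chelator. I should expect the EPSP to nearly double over 20–30 minutes, with fewer failures and a lower paired-pulse ratio (PPR). The draft puts the drug on that rising curve, where real inhibition could look like no effect.

I will log both break-in times, since any search for a partner while I hold the pyramidal cell counts as dialysis. First I need untreated pairs followed for about 50 minutes. I will average amplitudes in five-sweep bins and normalise to the final ten minutes to find the plateau. Within each pair, I will compare early and late failure fractions and PPR, calculated as mean EPSP2 divided by mean EPSP1. Initially unreliable pairs will tell me most about failures.

If responses grow, I could blame polyamine washout in the interneuron, but that borrows a mechanism from other synapses. Even the equivalent layer 2/3 connection behaves differently and stays stable. PPR and failures cannot settle it either, because postsynaptic changes can affect both. So I will hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the reverse in separate recordings. I expect only a new pyramidal cell to restart the growth, in which case postsynaptic spermine is unlikely to help. The evidence for that is thin and the responsible factor unknown, so the check is worthwhile.

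The change that matters most is the schedule. I will wait 30 minutes from pyramidal break-in, collect 50–100 baseline sweeps, and add adenosine only if they are flat. I will reject recordings whose access resistance changes by more than 15%. Inhibition will be 100 × (1 − drug mean/plateau mean), compared with untreated pairs at matched dialysis times. I will report early values separately, since they probably better represent the intact synapse.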